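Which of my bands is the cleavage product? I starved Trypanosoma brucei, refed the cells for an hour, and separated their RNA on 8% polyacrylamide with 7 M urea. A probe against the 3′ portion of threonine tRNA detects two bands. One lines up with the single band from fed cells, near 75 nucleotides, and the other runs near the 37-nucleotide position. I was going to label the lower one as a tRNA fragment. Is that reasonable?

Yes, label it as a fragment. Band order becomes unreliable when two tRNA forms differ by only a few nucleotides. On your type of gel, for instance, starved T. brucei threonine tRNA without its CCA tail runs just above the intact form, so such a doublet needs a test of the 3′ ends. Your bands differ roughly twofold in apparent length, far beyond that small shift. The lower one fits the 3′ half, which can persist for up to two hours after refeeding. Read the sizes from your ladder as usual.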